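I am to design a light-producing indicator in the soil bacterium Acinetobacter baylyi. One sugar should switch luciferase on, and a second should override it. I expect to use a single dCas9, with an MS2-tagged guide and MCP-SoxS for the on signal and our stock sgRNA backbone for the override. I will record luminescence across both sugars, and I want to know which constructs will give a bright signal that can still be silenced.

In E. coli reporters sharing dCas9, inducing a plain sgRNA strongly suppresses MS2-driven activation, even without a target. Our stock backbone could therefore cost me my brightness. Giving both guides the same scaffold restores activation there, and the override still represses from downstream of the promoter, SoxS notwithstanding.

My organism lies outside that evidence, and results differ between labs. I'll measure activated light with the override induced and uninduced, in reporters with and without its site. I'll clone matched guides and keep them if brightness falls only with site and induction together, and falls far enough.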